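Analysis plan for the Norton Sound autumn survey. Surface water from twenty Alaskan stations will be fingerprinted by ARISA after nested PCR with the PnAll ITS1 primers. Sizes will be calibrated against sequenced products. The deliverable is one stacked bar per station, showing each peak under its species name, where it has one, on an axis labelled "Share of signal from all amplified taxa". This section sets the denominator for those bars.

The denominator will be the summed area of all peaks. In Alaskan nested-PCR profiles, these primers commonly yield a 190 bp product from Fragilariopsis oceanica, which inflates richness and depresses true species' proportions when counted as Pseudo-nitzschia. Our bars, however, are labelled as shares of all amplified taxa, and none is presented as a fraction of that genus. F. oceanica therefore belongs in the total.

Its segment will carry its own name, and unidentified sizes will appear as unassigned. We will divide each peak's area by the full station total and plot the result.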